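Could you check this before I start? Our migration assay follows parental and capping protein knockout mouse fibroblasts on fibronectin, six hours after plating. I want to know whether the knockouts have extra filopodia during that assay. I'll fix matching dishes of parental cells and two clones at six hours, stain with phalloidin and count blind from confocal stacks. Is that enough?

Scoring a trait in one environment can mislead, because the environment may prevent cells from showing what they can do. Indeed, these knockouts build stress fibers and adhesions on fibronectin without the many filopodia they make on glass or poly-L-lysine, probably because spreading tightens the membrane.

That becomes a false negative when the question is whether losing capping protein can induce filopodia at all. You are asking what is present during your assay, and your dishes reproduce it. If fibronectin suppresses filopodia there, a low count is the correct answer, and no other surface could change it.

Go ahead as planned, and report the counts as those of cells migrating on fibronectin.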